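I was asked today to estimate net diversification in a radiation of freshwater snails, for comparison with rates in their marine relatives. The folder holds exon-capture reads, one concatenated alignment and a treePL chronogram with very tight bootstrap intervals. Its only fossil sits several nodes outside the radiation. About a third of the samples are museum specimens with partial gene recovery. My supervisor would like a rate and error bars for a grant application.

My simplest rate, ignoring extinction, is ln(N/2)/t for N living species and crown age t. If t grows by half, the rate falls by a third, so I need to examine the age first.

Can I borrow those tight intervals? They only describe resampling of one processed matrix. The age is roughly the calibration age multiplied by crown depth over calibrated node depth, in substitutions per site. Realigning distant outgroups or dropping museum samples could move that fraction by tens of percent and leave the backbone alone. There is little evidence on how common such shifts are, so I have to measure ours.

I'll reproduce the existing pipeline and add a codon-aware alignment. From each I'll make matrices requiring 15%, 50% and 80% of genes per sample, always keeping the snails that define both nodes. Each gets fresh branch lengths, its own smoothing cross-validation and dated bootstraps, with the fossil untouched.

Then I'll calculate a rate from every version. The application will lead with that sensitivity range and identify the estimate from the best-quality matrix.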